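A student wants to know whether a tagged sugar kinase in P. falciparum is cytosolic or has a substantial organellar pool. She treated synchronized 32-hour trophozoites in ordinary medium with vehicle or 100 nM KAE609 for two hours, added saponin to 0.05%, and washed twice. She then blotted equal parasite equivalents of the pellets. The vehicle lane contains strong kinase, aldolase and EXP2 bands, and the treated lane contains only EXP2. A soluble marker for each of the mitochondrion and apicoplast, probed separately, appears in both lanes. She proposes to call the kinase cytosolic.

Look first at the kinase in the treated lane. It has gone, so her reading is right, as a short derivation shows.

KAE609 causes cholesterol to accumulate in the parasite plasma membrane, allowing saponin to let the cytosol out. Let P be the fraction of kinase held in organelles or on membranes, and let C be the fraction that is cytosolic but stays behind. Provided the organelles hold their contents, the measured retention is R = P + C.

Trouble arises when a band remains, because one number cannot separate those two terms. Some cytosolic enzymes leave only partly at 100 nM even though aldolase leaves entirely. A surviving band would therefore need a two-hour treatment at 1 µM, beside vehicle and 100 nM, before anyone called it organellar.

Here, R is indistinguishable from zero. Neither P nor C can be negative, so both must be near zero. Incomplete release could only have added signal, and a higher dose has nothing detectable left to remove. She can finish with the data she has.

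1. Subtract the local background from each band, using an exposure in which the vehicle signals are not saturated.
2. Note that aldolase stayed with vehicle and left with drug, which shows that the parasites and saponin behaved properly.
3. Note that EXP2 is present in both lanes, which rules out a lost pellet.
4. Note that the soluble organelle markers remained, which argues against the kinase having spilled from a broken mitochondrion or apicoplast.
5. Compute R by dividing the treated kinase/EXP2 ratio by the vehicle kinase/EXP2 ratio. Substituting the smallest detectable signal for the missing band gives an upper bound on P.

She should report that complete release supports a cytosolic location in trophozoites, with any retained pool below the blot's detection limit. There is no need to repeat the experiment at 1 µM.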